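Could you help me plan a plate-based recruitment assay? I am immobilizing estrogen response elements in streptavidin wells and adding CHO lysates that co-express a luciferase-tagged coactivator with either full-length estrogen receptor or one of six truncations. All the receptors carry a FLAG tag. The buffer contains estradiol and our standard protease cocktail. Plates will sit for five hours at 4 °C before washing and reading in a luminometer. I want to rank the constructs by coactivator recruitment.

Protect the receptors first. Truncations can be selectively degraded in chilled lysate, and standard cocktails block proteasomes poorly, so a dim well could mean missing bait. Supplement every lysate and diluent with 20 µg/mL fresh MG-132, keeping the cocktail. Evidence for this dose barely extends beyond one shortened Oct4, so pilot it against DMSO. Blot total well contents, bound material included, before and after incubation to confirm that everything survives. Use a half-site arrangement that supports recruitment, and divide retained luminescence by each lysate's input luminescence, because constructs can change coactivator levels.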